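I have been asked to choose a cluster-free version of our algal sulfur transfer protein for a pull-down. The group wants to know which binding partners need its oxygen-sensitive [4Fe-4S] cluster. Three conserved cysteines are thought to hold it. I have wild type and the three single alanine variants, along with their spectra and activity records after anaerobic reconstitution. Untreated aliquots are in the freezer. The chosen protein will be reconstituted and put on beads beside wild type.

The whole comparison depends on my control really lacking the cluster when it goes on the beads. A single variant may not. Excess iron and sulfide can probably fill a site with only two cysteines left, giving nearly normal absorbance and roughly two-thirds of normal activity. Both baits could then capture a partner, and I would wrongly call its binding cluster-independent.

My candidate will therefore be the triple alanine variant, which I need to validate first.

1. I will make the triple and all three doubles, then purify them alongside fresh singles and wild type with matched air exposure.
2. I will scan each immediately and estimate relative occupancy as its A410/A280 divided by wild-type A410/A280. A single variant may hold only about half as much cluster at this stage.
3. I will reconstitute everything identically, desalt, and rescan at equal concentrations. Any single that catches up with wild type is useless as my blank bait. The treated triple will estimate nonspecific absorbance.
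4. I will assay equal protein amounts, with enough replicates to see a 30% drop, varying enzyme and time to stay in the linear range. Progressive loss through singles, doubles and triple would support the ligand assignment.
5. If another cysteine sits nearby, I will replace it alone and with its neighboring ligand. A sharp extra loss would suggest that it stands in.
6. I will confirm cluster type by iron and sulfide analysis and EPR. I will also check folding of the doubles and triple, since a misfolded bait could lose partners for unrelated reasons.

Evidence for this tolerance comes from very few proteins, and one substitution does inactivate many enzymes, so my own measurements must decide. I will recommend the triple only if it stays folded and is essentially inactive and cluster-free after reconstitution.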